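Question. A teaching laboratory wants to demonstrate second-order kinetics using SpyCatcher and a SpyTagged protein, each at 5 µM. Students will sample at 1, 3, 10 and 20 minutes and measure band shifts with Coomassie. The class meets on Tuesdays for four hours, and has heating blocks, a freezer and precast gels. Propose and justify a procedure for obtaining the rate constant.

Model answer. Each sample is meant to record one instant, yet it contains reactants that have not been used up. Unless they are separated or permanently inactivated, product goes on accumulating. Arginine measurements in mouse blood suffer in this way: even on ice, arginine falls and ornithine rises, probably through continued enzyme action.

Here the early samples contain the most free SpyCatcher and tag, and so have the most room to change. Keeping them until the next class could raise those points, exaggerating the initial rate and distorting the curve.

Boiling in SDS cannot be trusted as a permanent stop, since coupling appears to continue in storage, possibly after SpyCatcher refolds. Students should therefore set up the gel first, and start separate reactions 20, 10, 3 and 1 minutes before a common finish. They should then add SDS buffer, heat at 95 °C for five minutes, run immediately, and fit the unshifted band intensities relative to an equally loaded unreacted reference.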